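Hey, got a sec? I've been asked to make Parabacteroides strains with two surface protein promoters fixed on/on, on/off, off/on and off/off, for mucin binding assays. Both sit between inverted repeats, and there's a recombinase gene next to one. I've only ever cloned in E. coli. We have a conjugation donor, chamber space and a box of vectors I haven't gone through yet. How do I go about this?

I'd lock each promoter by allelic exchange, replacing it with a version in the chosen orientation that lacks one inverted repeat. Deleting the recombinase is less dependable, since it may control only one promoter and others may substitute for it.

- Start by confirming that both promoters flip, using orientation-specific PCR, and test your strain's erythromycin, tetracycline and gentamicin sensitivity.
- Search the box for a counterselectable suicide vector such as pLGB13 (erythromycin selection, anhydrotetracycline counterselection) or pLGB30 (tetracycline, rhamnose). Both are available from Addgene. pExchange-tdk needs a tdk deletion host.
- Build four plasmids, on and off for each promoter, with about 1 kb of homology on either side. Remove the repeat farther from the gene, keeping the promoter intact. Use a pir-positive E. coli, as these vectors won't replicate in ordinary DH5α.
- Mix log-phase donor and recipient, spot on antibiotic-free supplemented BHI, and mate overnight at 37 °C. Aerobic mating is usual, but try an anaerobic plate too, as oxygen tolerance varies.
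- Select anaerobically for two to three days on gentamicin (200 µg/mL) to kill the donor, plus erythromycin (10 to 25 µg/mL) for pLGB13.
- Restreak, grow without antibiotic, and counterselect, using 100 ng/mL anhydrotetracycline for pLGB13. Screen about 24 colonies with primers outside the arms, expecting many to be wild type, then sequence the whole switch.

Make the on and off versions of the first promoter, then lock the second both ways in each. That's six exchanges, so allow two to three months. If you get no transconjugants, scale up the mating and vary the donor ratio. If locking proves stubborn, deleting the switch for off and substituting a constitutive promoter for on also works, though expression won't be native.

For a possible shortcut, delete the recombinase in parallel and check whether both promoters stop flipping. Deletants tend to share the culture's dominant orientations, so take one and restore the gene on a replicating shuttle plasmid. Once PCR shows both orientations of each promoter well represented, passage without antibiotic and type the clones that have lost the plasmid. This can give all four strains from one deletion, but may not work in Parabacteroides, so keep the exchanges going.

Before the binding assays, recheck orientation after several passages and confirm expression by RT-qPCR. Keep two independent clones of each strain, because capsule switching can alter binding independently of your proteins.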